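Catheter pieces are implanted under rodent skin to test antibiotics against biofilm. Intact tubes become plugged with host tissue, which probably shields the bacteria and can make an active drug look useless. The pieces are therefore split lengthwise beforehand.

Fatty acids are fed to lipid-deficient worms to learn which ones restore development. A free acid can fail where its methyl ester succeeds, possibly because less crosses the membranes. Both assays can report a delivery problem as biology.

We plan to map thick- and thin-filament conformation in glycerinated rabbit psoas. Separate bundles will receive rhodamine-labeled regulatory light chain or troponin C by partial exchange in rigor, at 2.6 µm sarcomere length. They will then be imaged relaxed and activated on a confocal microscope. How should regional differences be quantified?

These proteins also face an obstructed route to some of their targets, which can leave those targets underrepresented. The overlap lattice is the counterpart of the plug or membrane, and its dimness could be mistaken for a conformational difference.

Light chain can be brightest in the P-zone, near the thick filament's center, and troponin C in the I-band. Easier access outside overlap probably overrides any strain-induced loosening of light chains. The pattern varies between labs, so verify it here. Unlike a catheter, the lattice cannot be cut open without losing the measurement.

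1. Record length during exchange. Overlap begins at half the sarcomere length minus thin-filament length, here about 0.2 µm from the M-line.
2. Measure the point spread function. Compare blurred uniform and zonal density models, starting with 10% nonspecific binding.
3. Acquire all four parallel and perpendicular excitation and emission combinations, and calculate the intensity-normalized orientation order parameter.
4. Confirm that this parameter is flat for relaxed troponin C.
5. Fit it by zone under both density models, and report the differences that persist.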